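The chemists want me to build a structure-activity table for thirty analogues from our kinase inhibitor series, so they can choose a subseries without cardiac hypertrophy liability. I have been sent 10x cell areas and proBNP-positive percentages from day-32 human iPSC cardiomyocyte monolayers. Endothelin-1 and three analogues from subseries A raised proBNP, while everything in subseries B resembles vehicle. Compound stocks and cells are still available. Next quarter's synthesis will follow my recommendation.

A quick table would declare B clean and might send the chemists after compounds that are merely less active. These imaging readouts can stay flat through a two- to fivefold rise in NPPA or NPPB mRNA, so I do not yet have any trustworthy negatives.

Before comparing structures, I need qPCR of both transcripts for all thirty. I'll request 24-hour, serum-free, nontoxic exposures in four independent differentiations, with vehicle, endothelin-1 and a moderate benchmark, 10 nM bryostatin-1. After averaging technical replicates, I'll normalize each Cq by subtracting the ACTB and 18S mean, and tabulate 2^−(ΔCq analogue − ΔCq vehicle) with confidence intervals.

An analogue goes in the inactive column only if both intervals end below our threshold and both controls respond. Vehicle scatter will set that threshold, with 1.5-fold as an unvalidated placeholder. Unresolved analogues go back for retesting.

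Then I can compare subseries by fold induction, described as hypertrophy-associated signaling. Imaging sensitivity may differ between lines, so I'll check whether ours sees bryostatin-1. The synthesis recommendation waits for the transcripts.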